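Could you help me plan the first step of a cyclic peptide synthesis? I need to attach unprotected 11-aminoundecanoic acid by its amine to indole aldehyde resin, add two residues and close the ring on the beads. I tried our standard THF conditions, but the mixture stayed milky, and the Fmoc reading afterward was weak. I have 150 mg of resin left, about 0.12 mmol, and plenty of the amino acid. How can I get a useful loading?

Weak Fmoc readings arise when few resin aldehydes become amines, and an amino acid suspended in THF hardly reaches those sites. Use 3:2 acetic acid/methanol, which permits reductive amination with excess amino acid despite protonating much of it.

Dehydrate with 3 Å molecular sieves. Trimethyl orthoformate seems the natural partner for acid, but expect only about a third as much loading from it. That estimate has limited support, so run small portions with each if you need to confirm it.

1. Fully dissolve 483 mg of amino acid (20 equivalents) in 7.5 mL of glacial acetic acid.
2. Add it to the resin, 5 g of sieve beads and 5 mL of anhydrous methanol in a 50 mL polypropylene tube. Shake horizontally for 18 hours at 37 °C.
3. Decant the resin suspension, reusing its supernatant to rinse trapped resin from the sieves.
4. Add NaBH3CN (30 equivalents) in 2.5 mL of anhydrous methanol to the suspension. Stir for 18 hours at room temperature, vented in a hood because hydrogen evolves and HCN can form. The liquids are cyanide waste.
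5. Wash away all sieve dust with methanol and dry to constant weight.
6. Swell in DMF and treat with Fmoc-OSu (3 equivalents) and DIPEA (9 equivalents) for 2 hours. Wash with DMF, methanol and ample dichloromethane.
7. Treat with trityl chloride (2 equivalents) and DIPEA (10 equivalents) in dichloromethane for 18 hours, then wash and dry.
8. Deprotect a weighed sample with piperidine and read A at 301 nm in a 1 cm cell. Loading (mmol/g) equals A × mL × dilution factor / (7.8 × mg). Divide your synthesis scale by this to find the resin required.

Before cyclization, remove trityl with acetic acid/methanol/triisopropylsilane (80:15:5) for 1 hour. Your chain length favors closure, although good loading cannot guarantee it.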